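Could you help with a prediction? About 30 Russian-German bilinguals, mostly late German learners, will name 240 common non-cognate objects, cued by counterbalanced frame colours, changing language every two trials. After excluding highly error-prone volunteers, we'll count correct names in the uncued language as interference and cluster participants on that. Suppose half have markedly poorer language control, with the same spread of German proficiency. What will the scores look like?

Let's start with what has to happen for someone to score a point. They see a picture cued for one language and produce its correct name in the other. Because the names are non-cognates, we can tell which language came out, and with a change every two trials, we have about 120 switches on which control can slip.

A late learner might also say the Russian word simply because the German one is missing. Could that swamp our score? Vocabulary gaps would have to produce about as many substitutions as control failures do, and vary widely between people. But these are common objects, the most error-prone volunteers are removed, and a missing word often yields silence or a related German word, neither of which counts. Proficiency also has the same spread in both halves, so the remaining gaps should add scatter to both without erasing the difference. An untimed naming check afterwards would identify any unknown items.

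We should also ask whether the exclusion removes the very people we want. It would if the cutoff were tight and based on wrong-language responses. A cutoff aimed at people who fail a large share of the pictures should cost us only a few, because even poor controllers usually select the right language on most trials.

So we should expect a bunch of low scores near zero and a higher, more spread-out group containing mostly the poorer controllers. As a rough illustration, that might be zero to five intrusions against ten to twenty out of 240, with the exact counts depending on pacing. Intrusions should be commonest on switch trials, and weaker German may add some Russian responses in both halves. We may not see an empty gap in a histogram of 30 people, but clustering should broadly recover the two halves, with a few borderline cases, and the split should mainly reflect language control.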